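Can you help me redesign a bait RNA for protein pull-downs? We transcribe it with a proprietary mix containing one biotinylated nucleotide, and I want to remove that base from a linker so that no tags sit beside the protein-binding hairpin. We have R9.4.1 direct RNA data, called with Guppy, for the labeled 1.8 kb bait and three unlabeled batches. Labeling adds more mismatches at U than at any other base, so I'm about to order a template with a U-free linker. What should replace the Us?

Hold the order until you have checked which base bears the tag. With your sequencing setup, biotinylated C can produce its largest overall error increase at U, which is already the weakest call. Swapping U for C could therefore put more biotin beside the hairpin.

Your existing reads can guide the choice. Find the mismatch fraction, mismatches / (matches + mismatches), at each bait coordinate, and deduct the unlabeled average for that same coordinate. Use the spread among unlabeled batches to decide how much depth you need and how large a change counts. Sort the coordinates and inspect about 90 at each extreme. The candidate is the base concentrated among the largest increases, compared with both the opposite extreme and the entire bait. It should hold up with longer or shorter lists and disappear in comparisons between unlabeled batches.

This analysis has had limited validation, so confirm it with the supplier or with known biotin-C and biotin-U transcripts. Then remove the supported base from the linker, choosing replacements that preserve the hairpin's predicted fold.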